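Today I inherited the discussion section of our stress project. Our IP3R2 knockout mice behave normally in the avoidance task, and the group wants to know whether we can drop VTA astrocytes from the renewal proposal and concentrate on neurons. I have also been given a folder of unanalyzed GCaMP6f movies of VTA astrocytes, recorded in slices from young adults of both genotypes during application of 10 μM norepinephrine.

Above all, I need to measure how much signal the knockout leaves, because dropping astrocytes assumes that we silenced them. Most VTA somata may keep a plateau roughly a third the height of wild-type oscillations.

That comparison needs working controls. This dose can recruit almost every wild-type soma, yet some preparations stay quiet at much higher doses, and nobody knows why labs differ. I will open our wild-type movies first and request a hippocampal positive control if they are flat.

Then I will outline cells without regard to activity and compute (F − F0)/F0, holding F0 at its pre-drug value to preserve plateaus. I will compare peak, area and shape over the minute after the whole field rises two standard deviations above baseline. A responder tally would score weak and strong cells alike.

Support for the residual response is limited and may not extend to natural release, so our own traces must guide my wording. Normal avoidance alone cannot exclude these cells. I will propose astrocyte-specific α1 receptor knockdown in the VTA as a more direct test.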